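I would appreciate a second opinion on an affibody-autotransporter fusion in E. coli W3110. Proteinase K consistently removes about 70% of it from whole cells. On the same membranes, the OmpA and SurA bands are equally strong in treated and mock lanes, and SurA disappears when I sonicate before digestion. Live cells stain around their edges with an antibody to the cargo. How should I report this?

A band shrinks when protease reaches the protein, either outside the cell or through a damaged envelope. The second route matters when a fusion makes cells leaky, which shows up as loss of soluble periplasmic protein even if OmpA persists. Your SurA is digestible yet fully retained in the same cells, so leakage does not explain the decrease. Go ahead with the ordinary calculation, one minus treated over mock. Report that roughly 70% of the fusion is surface accessible by semi-quantitative blotting, and present the staining as confirmation.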